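Whatever I fix wrongly in a calculation, the quantities left free have to pay for. Two things I have been reading show this.

Air chemists divide airborne carbon among sources using marker compounds. Leave gas combustion off the source list, and the estimate for garbage burning can climb substantially while the fit hardly changes, probably because the remaining sources must account for markers that came from gas.

Plant virologists infer how many genomes start replicating in a cell from how often two fluorescent colours coincide. If they take the colours to contribute equally when one is rarer, the shortage of two-colour cells gets read as fewer founders. Neither calculation complains.

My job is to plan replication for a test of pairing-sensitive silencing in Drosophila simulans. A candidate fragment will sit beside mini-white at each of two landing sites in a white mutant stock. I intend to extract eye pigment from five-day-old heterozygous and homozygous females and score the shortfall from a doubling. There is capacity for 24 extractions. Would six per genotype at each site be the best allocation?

I have fixed something too, and replication cannot average away a wrong constant. My doubling corresponds to the equal colour shares or the closed source list, and my silencing score is what gives way.

The direction comes from experience with melanogaster. There, for unknown reasons, mini-white alone gives homozygotes far more than twice the pigment at some sites. A test line that doubles against an eightfold baseline deserves a score of 4, yet I would give it 1 and drop the fragment. In simulans this is only a suspicion, which the bare reporter can settle.

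I'll therefore integrate the fragment-free reporter at both sites. That makes eight genotypes, with three extractions each of 30 to 50 heads, matched for age and sex. At each site I'll divide the test line's heterozygote/homozygote ratio by the control's, carry through all four uncertainties, and call silencing where the score is clearly above 1.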